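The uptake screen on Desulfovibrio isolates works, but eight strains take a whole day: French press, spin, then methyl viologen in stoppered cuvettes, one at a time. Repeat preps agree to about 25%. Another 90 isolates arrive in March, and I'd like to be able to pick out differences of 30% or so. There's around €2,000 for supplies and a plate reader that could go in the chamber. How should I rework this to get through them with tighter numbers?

I'd drop the French press and assay washed whole cells in plates. Much of Desulfovibrio's uptake activity is periplasmic and accessible to viologens, and breakage probably contributes to your scatter.

1. Grow three independent cultures per isolate on different days, using one medium batch with fixed nickel, iron and selenium. Harvest at the same growth phase.
2. Pellet 1 to 2 mL and wash twice anaerobically, because sulfide reduces the dye.
3. Assay in 200 µL of 50 mM Tris pH 8 with 2 mM benzyl viologen, which is easier than methyl viologen to reduce at a chamber's 2 to 4% H₂. Equilibrate plates and buffer overnight.
4. Read two dilutions in duplicate at 600 nm. Use early slopes that scale with cell amount, since hydrogen depletes quickly.
5. Normalise to protein, as iron sulfide distorts OD, and put a reference strain and blanks on every plate.

Pilot this on your eight known strains, including hydrogen-free controls in stoppered vials. At 25% scatter, detecting a 30% difference takes about a dozen cultures each, whereas at 10%, three or four will do. Retest hits from fresh cultures, because 90 comparisons will produce some false positives.

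If you need cytoplasmic activity too, try detergent lysis in the plate, and keep cuvettes for confirming the best isolates. Spend the money on a multichannel pipette, plates, dye and a small centrifuge for the chamber.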